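Heat-killed bacteria are used to feed nematodes a controlled ration in lifespan experiments. Larvae mature on the full ration, yet a modest dilution can arrest them, probably because heating destroys nutrients and leaves little margin.

Labelled galactose is used to trace lipid synthesis in fibroblasts. Cutting glucose to enrich the label reportedly reduces labelling instead, probably by depriving cells of energy and building blocks. In both cases, food is present but apparently insufficient for the task.

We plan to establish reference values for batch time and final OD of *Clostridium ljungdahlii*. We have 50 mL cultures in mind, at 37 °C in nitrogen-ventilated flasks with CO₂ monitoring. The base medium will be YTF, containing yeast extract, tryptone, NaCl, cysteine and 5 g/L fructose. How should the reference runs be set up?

Here too, sufficiency is assumed, so a dietary limit could be recorded as a biological one. Yeast extract and tryptone correspond to the worms' ration, and biomass to the labelled lipid. However, the undiluted recipe is already inadequate, and doubling both ingredients only postpones the shortage.

Standard YTF is iron-limited for this strain. Cultures finish their sugar but give about 40% less biomass in twice the time, which is easily blamed on acid.

1. From one preculture, inoculate flasks with 0, 5, 10 and 20 µM added iron(II). The highest dose is 5.6 mg/L iron(II) sulfate heptahydrate.
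2. Include a sugar-free flask to identify any early CO₂ peak from the complex ingredients.
3. Measure fructose whenever the CO₂ rate flattens. Remaining sugar points to another limitation.
4. Confirm that at 20 µM the rate rises until fructose is exhausted, and record the reference values in that medium.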